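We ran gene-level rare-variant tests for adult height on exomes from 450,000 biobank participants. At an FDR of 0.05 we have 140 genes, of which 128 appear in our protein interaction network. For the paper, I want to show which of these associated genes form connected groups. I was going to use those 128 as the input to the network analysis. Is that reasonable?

Yes, go ahead. HotNet2 input needs to extend past significance when an underpowered study leaves only a handful of hits. That is when you would relax the FDR to 0.5 and take at least 20 genes. Your cohort already supplies 128 well-supported network genes, which is ample for the program, and they are the ones you want to group. Give each a heat of −log p, set the others to zero, and report the subnetworks at all four edge thresholds.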